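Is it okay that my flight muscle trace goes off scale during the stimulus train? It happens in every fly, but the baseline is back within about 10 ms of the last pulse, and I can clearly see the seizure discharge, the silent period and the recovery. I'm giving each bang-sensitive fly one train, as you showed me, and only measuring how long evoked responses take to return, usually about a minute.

Yes, that's fine. It's stimulus artifact: the train is tens of volts and you're recording tens of millivolts, so even a small fraction reaching the recording electrode sends the trace off scale. A baseline that returns within 10 ms won't affect a recovery time of about a minute, and you can see all the phases you need.

Leave the gain where it gives you clear muscle responses, since turning it down to fit the artifact would only make them harder to see. Time recovery from the end of the train, using the stimulus marker if you record one, and keep the test pulse voltage and rate the same for every fly. Responses often return intermittently at first, so stick to one definition of recovery, such as the first of three consecutive responses. Carry on as you are.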